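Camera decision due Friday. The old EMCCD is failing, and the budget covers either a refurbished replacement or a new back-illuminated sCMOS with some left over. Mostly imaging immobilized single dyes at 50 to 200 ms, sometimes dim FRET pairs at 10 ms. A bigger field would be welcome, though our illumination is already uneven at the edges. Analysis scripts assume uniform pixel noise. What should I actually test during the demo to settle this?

Test your dim FRET pairs at 10 ms, since that is where an EMCCD might still win. I expect the sCMOS to match or beat it at 50 to 200 ms, and would buy it unless it fails there.

Image the same slide on both cameras, ideally borrowing the refurbished unit, with matched laser power and similar pixel size at the sample, around 100 to 160 nm. Turn off denoising, then compare trace signal-to-noise and FRET state separation, especially with weak acceptors.

Take a few thousand dark frames per readout mode to map offset and variance, plus several uniform light levels for gain. Run your scripts with and without correction and noisy-pixel masking, checking for false spots.

Finally, measure how much field is usable. Leftover money could buy a beam shaper.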